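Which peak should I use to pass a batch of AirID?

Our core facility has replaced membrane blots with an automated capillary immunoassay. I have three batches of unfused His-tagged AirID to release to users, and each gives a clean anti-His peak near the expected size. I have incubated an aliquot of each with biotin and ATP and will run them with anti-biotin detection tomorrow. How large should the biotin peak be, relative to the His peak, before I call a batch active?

No cutoff on that ratio will work. Unlike BioID and TurboID, active unfused AirID gives no detectable self-biotinylation band, and separating it in a capillary does not change how much biotin it carries. You could reject three good batches.

Give the enzyme another protein to label.

1. Choose an unbiotinylated protein carrying the BirA acceptor peptide, AviTag, that resolves well from AirID. One of about 70 kDa would suit.
2. Incubate it with each batch, biotin and ATP, and include a reaction without enzyme.
3. Measure the anti-biotin peak at the substrate's size. A clear rise over the control establishes ligase activity, even if the trace is flat at the enzyme's position.

Wild-type BirA also passes this test. To claim proximity labelling, show that an AirID–bait fusion labels a known partner, with free AirID and a non-binding protein as controls. The fusion itself may become labelled.

The evidence for absent self-labelling is limited and comes from conventional blots. An enzyme-only capillary will show whether your instrument sees a trace, but base release on the substrate peak.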